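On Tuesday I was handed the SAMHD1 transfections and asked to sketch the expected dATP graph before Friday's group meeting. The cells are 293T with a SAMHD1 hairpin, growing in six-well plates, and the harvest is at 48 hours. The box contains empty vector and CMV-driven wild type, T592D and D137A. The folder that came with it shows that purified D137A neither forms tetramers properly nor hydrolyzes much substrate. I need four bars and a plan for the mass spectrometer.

My first impulse is to draw D137A level with vector. But its defect is in activation, and an overexpressed protein with an intact catalytic site may still drain the pool. I will draw vector high, wild type and T592D low, and D137A in between, with a question mark over its height. Other labs' results are mixed, so I need a pilot before trusting that sketch.

That leaves me without a dead enzyme. I must add a fifth bar for the catalytic mutant D207N and blot for equal expression.

For dATP and the other three nucleotides, I will compute R = (vector − mutant) / (vector − wild type) across separate transfections and compare each mutant with both anchors. D207N ought to be near zero. I will label the axis "retained depletion," since pools cannot give me a catalytic rate.

If D137A scores above zero, I will try lower expression and knockout cells to explore why. I will also save extract to check the order by single-nucleotide incorporation.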